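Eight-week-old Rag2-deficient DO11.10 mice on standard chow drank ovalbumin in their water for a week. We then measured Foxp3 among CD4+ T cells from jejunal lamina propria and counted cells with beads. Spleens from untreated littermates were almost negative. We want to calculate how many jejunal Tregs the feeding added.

Begin with where the cells come from. Without a selecting agonist, the thymus contributes essentially no Tregs. In the gut, however, the receptor probably meets cross-reactive food or microbial antigens amid TGF-β and retinoic acid. For tissue t and diet d, Treg numbers therefore follow:

Fed(t,d) = Background(t,d) + Added(t,d).

Using spleen as the baseline sets the background near zero. Yet the untreated intestinal Foxp3+ fraction can exceed the wild-type level of roughly 10–30%, so assuming 1% could be over tenfold too low.

Measure the background in jejunum from untreated littermates eating the same chow. For each mouse, multiply the Foxp3+ fraction by the CD4+ count, then use group means:

Added(t,d) = Fed(t,d) − Untreated(t,d).

Repeat this for every tissue and diet, since purified casein diet reduces the background without removing it. Helios, Neuropilin-1 and Treg-specific demethylation cannot establish origin, because background cells can look thymic by all three. The added term includes expansion, so isolating conversion requires prior Treg depletion or naive Foxp3-negative cell transfer.

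Evidence across laboratories is mixed, so let your untreated mice establish whether this background exists locally.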